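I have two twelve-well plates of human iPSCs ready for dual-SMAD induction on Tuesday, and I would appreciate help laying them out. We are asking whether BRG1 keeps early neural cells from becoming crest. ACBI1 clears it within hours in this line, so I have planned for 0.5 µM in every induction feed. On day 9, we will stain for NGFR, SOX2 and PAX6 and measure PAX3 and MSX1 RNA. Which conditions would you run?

Start your main arm on Monday, 24 hours before induction, and dose through day 9. Even with rapid degradation, a Tuesday start can leave crest and dorsal markers at baseline, perhaps because BRG1 or its chromatin effects linger. On Tuesday, confirm depletion and preserved OCT4 and NANOG.

Add DMSO, a Tuesday start treated to the end, and two Monday starts washed out on Tuesday and Friday, checking BRG1 recovery. These separate onset from duration. Expect only the Friday washout to match continuous dosing, though that timing comes from one line and yours may differ.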